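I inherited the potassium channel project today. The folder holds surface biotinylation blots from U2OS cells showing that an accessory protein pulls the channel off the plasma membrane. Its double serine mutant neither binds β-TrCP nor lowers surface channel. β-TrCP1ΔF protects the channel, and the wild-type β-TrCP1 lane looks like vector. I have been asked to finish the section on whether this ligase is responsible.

What have we actually removed so far? The mutant has lost its docking site, and ΔF parks on that same site. Anything else that binds there could be shut out both times. The wild-type lane tempts me, but that receptor might simply come off faster. For now I can only claim a motif requirement.

I need cells where the site is free and the ligase is gone. I could start with siRNAs against both paralogs, but continued activity would leave me undecided. Vpu's antagonism of tetherin is the warning, since it can withstand knockdown yet lose nearly all its motif-dependent part on knockout. That case is still disputed, so I have to find out what holds in U2OS.

I'll make the double knockout and an add-back line. Alongside the parent, each gets vector, wild-type accessory protein or mutant. I'll divide surface channel by each line's own vector value and blot total channel separately. If wild type becomes indistinguishable from mutant and add-back separates them again, I'll credit the ligase. If it still wins without β-TrCP, I'll look for another partner.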